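A condition held constant favours whichever material works best near it. In nanopore recording, pretreating the membrane support with hexadecane and silicone oil lets pure lipid seal, but can leave a lipid-polymer blend leaky, possibly because leftover oil disturbs it. Hexadecane alone suits both.

Likewise, enzymatic tagging of accessible DNA works well at 37 °C in unfixed nuclei, whereas fixed nuclei give stronger promoter signal at 55 °C. Each inherited recipe shortchanges the modified material.

**Worked case.**

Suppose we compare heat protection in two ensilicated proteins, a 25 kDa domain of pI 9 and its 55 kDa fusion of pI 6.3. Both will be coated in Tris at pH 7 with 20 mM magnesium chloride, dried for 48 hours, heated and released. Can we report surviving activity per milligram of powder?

That denominator assumes that one recipe loads different proteins equally, though it may suit only the original. The fusion is our blend or fixed nucleus, and Tris our oil or temperature. Poor loading would be misread as poor heat protection.

Near-neutral proteins can give almost no filterable powder in plain Tris despite a basic domain, probably through weak attraction to silica. Magnesium can disguise this by making precipitate while most protein remains uncaptured. Try 50 mM glycine at pH 7.4 without additives, which on limited evidence captures nearly everything. Compare it with Tris in 1 mL reactions, assaying supernatant and wash after an hour. Scale up each protein's best condition, and report activity per milligram of released protein against an unheated control.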